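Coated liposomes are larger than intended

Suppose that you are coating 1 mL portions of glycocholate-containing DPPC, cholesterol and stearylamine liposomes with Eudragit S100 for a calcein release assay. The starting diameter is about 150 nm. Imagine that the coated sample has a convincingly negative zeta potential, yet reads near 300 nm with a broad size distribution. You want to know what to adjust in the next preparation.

Inject the whole milliliter into the polymer in four seconds. Addition at 250 µL/s reduces both diameter and polydispersity index (PDI). Do this even if earlier speed adjustments seemed useless, because everything from 5 to 50 µL/s performs about equally. The negative zeta potential confirms a coat but cannot reveal the penalty of slow addition.

Use liposomes at 5 mM lipid and an equal volume of 2.5 mg/mL S100 in 100 mM phosphate, pH 8. Stir on ice at 1000 rpm during injection and for 30 minutes afterward.

For aggregation that remains, work through these corrections.

1. Keep the stirring vigorous and dilute the liposomes. Stocks around 10 mM clump visibly during coating.
2. Increase stearylamine, up to a phospholipid, cholesterol and stearylamine molar ratio of 7:3:3.
3. Test a weaker and a stronger polymer solution. S100 at 0.25 mg/mL produces clumps, and results improve up to at least 2.5 mg/mL, but more polymer is not always an improvement.

Accept the preparation when it reads around 200 nm, a third above its starting size, with PDI slightly over 0.1.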